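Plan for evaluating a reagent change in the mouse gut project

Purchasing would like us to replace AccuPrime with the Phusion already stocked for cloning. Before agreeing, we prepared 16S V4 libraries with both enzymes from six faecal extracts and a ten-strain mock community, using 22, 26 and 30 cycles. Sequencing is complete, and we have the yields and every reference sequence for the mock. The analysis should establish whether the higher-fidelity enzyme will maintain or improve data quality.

We will judge the replacement chiefly on measured chimera formation, which fidelity does not predict. Higher fidelity gains little once denoising has removed most base errors, whereas extra chimeras often survive filtering.

After enumerating all two-parent chimeras of the mock sequences, we will mark reads lying at least three bases nearer to one of these than to any genuine sequence. Each condition's score will be 100 × marked reads / all reads. We will switch only if Phusion scores no worse at the lowest cycle number giving sufficient product, with comparable denoised errors.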